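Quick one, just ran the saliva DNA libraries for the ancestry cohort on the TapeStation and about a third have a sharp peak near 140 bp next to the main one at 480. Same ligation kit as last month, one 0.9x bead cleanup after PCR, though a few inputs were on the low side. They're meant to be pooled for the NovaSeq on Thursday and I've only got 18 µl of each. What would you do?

That's almost certainly adapter dimer, which is common with low inputs. I'd do one more bead cleanup at 0.8x, since dimers cluster preferentially on the NovaSeq. You have time before Thursday.

If the affected libraries have similar, modest amounts of dimer, pool them by the molarity of the 480 bp peak alone and clean that subpool, using half of each so you have a backup. Clean any with heavy dimer individually.

Bring the volume to 50 µl with 10 mM Tris, add 40 µl of well-mixed, room-temperature beads (scale up for larger pools) and bind for five minutes. Wash twice with fresh 80% ethanol, dry briefly without letting the pellet crack, and elute in 20 µl. Expect to lose roughly 20 to 30% of the library, and keep the supernatant until you've checked recovery.

Rerun the TapeStation, aiming for under about 0.5% dimer by molarity in the final pool, and repeat the cleanup if needed. Requantify before combining with the others, ideally by qPCR, because dimer inflated the earlier readings.

If a library ends up too dilute, three or four PCR cycles and another cleanup should rescue it. Any that are mostly dimer are better remade for a later run, with the adapter diluted to suit the input.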